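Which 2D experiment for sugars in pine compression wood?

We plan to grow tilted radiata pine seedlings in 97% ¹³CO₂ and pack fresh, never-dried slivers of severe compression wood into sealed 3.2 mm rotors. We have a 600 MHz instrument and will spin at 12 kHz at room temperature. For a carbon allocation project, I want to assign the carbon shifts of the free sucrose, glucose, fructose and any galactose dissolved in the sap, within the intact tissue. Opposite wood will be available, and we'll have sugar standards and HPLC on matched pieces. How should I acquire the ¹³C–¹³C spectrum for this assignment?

The choice turns mainly on mobility. Sugars dissolved in sap tumble fast enough to average away their dipolar couplings, so cross-polarisation with DARR would mostly show you cell wall. Direct excitation and transfer through carbon–carbon J couplings will retain them, and at your enrichment nearly every bonded pair contributes.

Compression wood adds abundant β-1,4-galactan, some of which may be mobile enough to appear alongside the sugars. Its linked C1 is near 105 ppm, though, whereas free galactose has anomeric signals near 93 and 97 ppm. Following the bonded carbons and comparing with your standards should separate those, and help with the closer overlap between glucose and galactose. Spinning at 12 kHz may redistribute sap and warm it, but a sealed rotor retains the water, and the small shift changes won't obscure identities.

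The more serious question is whether the same sugars will be there when acquisition ends. Fresh seedling wood contains living ray cells and active invertase. In a warm, sealed rotor it will soon run short of oxygen, while sucrose can be cleaved and hexoses fermented. Over an overnight run you risk losing sucrose and gaining labelled ethanol and lactate, which HPLC on promptly extracted pieces would not reflect. That would badly compromise concentrations. For assignment it is manageable, because a sugar keeps its shifts as long as enough survives to be detected.

I would use a direct-polarisation refocused J-INADEQUATE, with a recycle delay of about two seconds, low-power proton decoupling and rotor-synchronised delays of roughly 5 ms for each half-echo. Those conditions favour dissolved sugars and suppress the rigid wall. Start immediately after cutting and packing, and collect complete spectra in blocks of an hour or two, summing only those recorded before the anomeric pattern changes appreciably. I'm fairly confident this will assign sucrose, glucose and fructose, while free galactose may simply be too scarce to see.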